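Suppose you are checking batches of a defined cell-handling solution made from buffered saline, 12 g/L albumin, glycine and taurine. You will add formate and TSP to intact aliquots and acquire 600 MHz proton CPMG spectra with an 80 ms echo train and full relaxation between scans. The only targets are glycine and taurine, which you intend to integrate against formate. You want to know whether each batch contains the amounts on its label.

**1. When does plain integration of a CPMG spectrum underestimate a metabolite?**

It does so when the metabolite interacts with protein, as many do in intact plasma or protein-rich urine. The peak widens and loses area, and plasma values can be as little as half the total. At these settings, a resolved peak is restored by the multiplier (0.567 × excess width + 0.9984), where excess width is the linewidth in Hz left after removing the protein-free width and the shim difference measured on formate.

**2. Does the albumin in these batches call for that treatment?**

It does not, because the targets are glycine and taurine. Both keep nearly all their signal in a simple albumin solution of this strength. Glycine can read about 10% low in plasma, but these batches contain no plasma.

**3. How should the batches be assessed?**

Keep formate as the reference, since albumin does reduce the TSP signal. Divide each target's area per proton by that of formate, multiply by the formate concentration and allow for dilution. Compare those values directly with the label.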